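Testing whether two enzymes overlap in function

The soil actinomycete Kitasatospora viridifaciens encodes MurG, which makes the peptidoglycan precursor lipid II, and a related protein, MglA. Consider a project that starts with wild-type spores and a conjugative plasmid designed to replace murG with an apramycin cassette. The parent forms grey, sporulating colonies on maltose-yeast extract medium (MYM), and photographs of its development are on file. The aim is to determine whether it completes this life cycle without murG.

Recover the deletion on high-sucrose L-phase medium (LPMA), and reserve MYM for examining the finished strain. Avoiding sucrose seems sensible because it induces wall-deficient cells. However, selection on MYM can make murG appear essential, although an established mutant grows and sporulates there normally.

1. Make LPMA from 20% sucrose, 0.5% glucose, 0.5% yeast extract, 0.5% peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Supplement it after autoclaving with 25 mM magnesium chloride and 5% horse serum.
2. Plate the conjugation on LPMA at 30°C. About 20 hours later, overlay with apramycin (50 µg/mL) and with nalidixic acid to remove the donor. Where mating is inefficient, perform it on standard agar and select on LPMA.
3. Inspect after a week and retain plates for another. Run selection on MYM alongside, ideally including an mglA deletion, which is readily obtained there and so checks delivery.
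4. Use LPMA for every restreak and for identifying colonies that keep the marker but lose backbone resistance. This is critical, because murG is lost only at the second crossover.
5. Establish by sensitive PCR that intact murG is absent. A resistant colony may retain it on some of its multiple chromosomes.
6. Transfer verified isolates to MYM without delay, as extended osmotic stress can favour variants that multiply without walls. Confirm hyphal growth, and compare independent isolates with the parent at about seven days.
7. Challenge them with low doses of penicillin and ampicillin, using tetracycline as the control. Expect greater sensitivity to the two wall-targeting drugs.

The support for this procedure is qualitative, and its timings and mating conditions may need adjustment. Induction of mglA by osmotic stress is an untested explanation, and osmotic protection, other ingredients or suppressors could contribute. Walled growth still requires a working substitute, so do not expect LPMA to deliver a strain lacking both genes.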